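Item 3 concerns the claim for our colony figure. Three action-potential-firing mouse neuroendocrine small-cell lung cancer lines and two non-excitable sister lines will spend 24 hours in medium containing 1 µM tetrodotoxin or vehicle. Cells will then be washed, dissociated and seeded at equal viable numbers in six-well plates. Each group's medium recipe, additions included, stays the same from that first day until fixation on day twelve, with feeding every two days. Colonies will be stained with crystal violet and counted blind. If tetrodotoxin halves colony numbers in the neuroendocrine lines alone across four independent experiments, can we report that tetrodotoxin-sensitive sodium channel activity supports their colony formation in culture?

Tetrodotoxin block reverses on washing, so we should first trace when the cells actually see it. Each group keeps its recipe, additions included, until fixation, which means the toxin returns at seeding and with every feed. The wash is only a brief interruption. We are therefore testing sustained block throughout colony formation, and replacement every two days makes loss of potency an unlikely concern.

Could the reduction be nonspecific poisoning? At 1 µM, tetrodotoxin blocks the sensitive sodium channel subtypes thoroughly and is highly selective. Unaffected non-excitable sister lines argue further against general toxicity, while the vehicle group covers the solvent. Resistant channels might keep working, but our wording already excludes them. We would need recordings to attribute the effect specifically to lost action potentials, whereas the proposed sentence only names channel activity.

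Seeding equal viable numbers keeps any deaths during the first day from simply reducing the input. Later effects on attachment, survival or proliferation could each lower the count, but all are part of forming a colony, and we aren't claiming to distinguish them. Neuroendocrine cells can adhere loosely and clump, yet each line is compared with its own identically handled control, so baseline differences between cell types wouldn't produce the treatment effect. Blind counting limits scoring bias, and a halving in three lines across four independent experiments makes a peculiar line or plating accident implausible.

Yes, if the result comes out as described, we can report that tetrodotoxin-sensitive sodium channel activity supports colony formation by these neuroendocrine lines in culture. We can be confident in that wording, and the experiment can go ahead as designed.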